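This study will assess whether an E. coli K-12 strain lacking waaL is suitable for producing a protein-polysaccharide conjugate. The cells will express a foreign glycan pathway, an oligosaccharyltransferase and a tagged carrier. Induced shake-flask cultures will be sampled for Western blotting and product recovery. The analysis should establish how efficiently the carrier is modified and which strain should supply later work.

The usual first move would be to accept the host and tune induction. That can miss a large host effect. In W3110 ΔwaaL, the remaining wbbH-wbbL genes suppress PglL transfer of Klebsiella O2, and their removal raises conversion from around 10% to around 90%. Other systems, including PglB with Francisella O-antigen and CmeA, work well with those genes present, so measurement will precede any engineering.

Induced whole-cell lysate and a transferase-free control will be analysed on an unsaturated anti-tag blot. Conversion will be calculated as the ladder signal above the unmodified band divided by total carrier signal.

If most carrier is modified, the host will be retained. Otherwise, we will verify foreign polysaccharide synthesis and, once it is confirmed, remove wbbH through wbbL by lambda Red recombination. Outside PglL and O2 in W3110, this step is exploratory. Persistently low conversion will prompt checks of glycan supply and transferase expression.

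Parent and mutant will be grown in parallel, and the better strain on conversion and yield per litre will go forward.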